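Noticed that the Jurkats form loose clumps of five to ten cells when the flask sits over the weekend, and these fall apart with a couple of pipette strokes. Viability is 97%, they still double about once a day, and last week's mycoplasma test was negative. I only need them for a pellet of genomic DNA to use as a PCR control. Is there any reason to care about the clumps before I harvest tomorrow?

No, loose clumps that fall apart with pipetting are normal for Jurkats, especially after a weekend undisturbed, and they won't affect your genomic DNA. Go ahead and harvest tomorrow.

Pipette to disperse them before counting, then spin 2 to 5 million cells at 300 g for 5 minutes and wash once in PBS. Stay within your kit's limit, usually 5 million cells per column, and expect roughly 10 to 30 µg of DNA. Resuspend the pellet fully before adding lysis buffer so it doesn't form a sticky lump. If you aren't extracting straight away, remove the PBS and freeze the pellet at minus 20 or minus 80°C.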